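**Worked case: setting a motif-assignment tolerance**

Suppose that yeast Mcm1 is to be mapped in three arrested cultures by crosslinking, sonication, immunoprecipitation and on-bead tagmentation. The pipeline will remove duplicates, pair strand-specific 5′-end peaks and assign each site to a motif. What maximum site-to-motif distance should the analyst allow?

A tolerance presupposes a sound position estimate, and this one uses ends produced after enrichment. Enriched molecules enclose their target, but their subfragments often do not. Counting those subfragments erodes the left-right asymmetry on which the estimate rests.

Here Tn5 subdivides the Mcm1-bound DNA, probably without releasing the pieces. Both strands' ends appear on both sides, and longer inserts broaden the signal. A tolerance borrowed from conventional ChIP-seq could reject real sites, while a generous one admits bystander motifs. No general correction is known.

The library method must therefore be settled first. Tagmentation gives poorer positional resolution, so ligate adapters to the sonicated ends after elution, crosslink reversal, purification, end repair and A-tailing. Shift each strand inward by half the lobe separation and take smoothed summits. Set the tolerance from their distances to strong, isolated motifs and their agreement across the three cultures, reporting closer candidates as unresolved.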